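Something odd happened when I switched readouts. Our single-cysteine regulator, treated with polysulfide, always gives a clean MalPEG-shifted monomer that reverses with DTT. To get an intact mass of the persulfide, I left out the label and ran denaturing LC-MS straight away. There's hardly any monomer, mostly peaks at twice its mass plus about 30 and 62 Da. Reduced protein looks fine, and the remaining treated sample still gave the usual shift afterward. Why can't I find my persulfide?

Your treated protein is probably already a dimer, with little free persulfide. Twice the mass plus 30 and 62 Da fits trisulfide and tetrasulfide bridges (one or two extra sulfurs, minus two hydrogens). Such bridges can break during MalPEG labeling, by an uncertain mechanism, giving the same DTT-reversible monomer as a persulfide.

Run unlabeled, MalPEG-labeled and MalPEG-then-DTT aliquots together on a nonreducing gel, unboiled. Dimer in the unlabeled lane that becomes shifted monomer with MalPEG supports this. To favor persulfide, try loading at lower protein concentration.

If the unlabeled lane is monomeric, dimers probably formed during the LC-MS workup, so cap before denaturing. Desalt quickly, add 5 mM NEM for 10 to 15 minutes at pH 7, then acidify and inject promptly, without reductant. Look for monomer at +157 Da (DTT-reversible) versus +125 Da for capped thiol. If +125 dominates, try monobromobimane, which preserves the sulfur better (+222 versus +190 Da). Keep the unlabeled control, since these caps might also split bridges.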